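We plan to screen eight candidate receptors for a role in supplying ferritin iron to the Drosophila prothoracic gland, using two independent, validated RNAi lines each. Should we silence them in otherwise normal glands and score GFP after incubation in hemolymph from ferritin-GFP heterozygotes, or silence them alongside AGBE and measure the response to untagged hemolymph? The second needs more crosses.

Your paired lines answer the customary concern about off-target effects. The weak point is screening for loss of a signal from a heavily loaded, lightly labelled carrier. Such carriers can do their work below the detection limit, leaving no signal to lose. With roughly one GFP per thousand iron atoms, controls and true hits could look identical, and you would reject all eight.

Ferritin-GFP can be invisible in glands that seem to use ferritin iron, whether from scant label or, possibly, interference by the tag. So make the extra crosses. AGBE-knockdown glands are iron-starved but traffic normally, and their red fluorescence and Alas transcript drop when iron arrives. Start with 24–48 hours in Schneider's medium. First establish that rescue needs iron-fed donors, withstands donor transferrin-1 knockdown, and isn't matched by free iron. Then look for candidates whose silencing weakens it, while leaving rescue by co-cultured fat body, a transferrin source, intact.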